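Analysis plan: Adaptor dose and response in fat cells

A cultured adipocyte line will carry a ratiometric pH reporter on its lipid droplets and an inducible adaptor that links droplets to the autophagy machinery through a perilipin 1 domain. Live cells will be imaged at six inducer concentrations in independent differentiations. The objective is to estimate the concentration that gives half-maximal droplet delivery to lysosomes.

Each dose will be paired with an adaptor unable to bind LC3, because the perilipin 1 domain itself increases lipid storage.

Reporter positivity will be validated before fitting. In HepG2 cells, tethering lowers lysosomal acidity signals and causes triglyceride export, making an undercount likely. We anticipate something similar in adipocytes and will check every dose, since uneven detection would distort the curve.

The reporter, tagged LAMP1 and a neutral lipid stain will occupy separate channels. Our provisional cutoff will be the 99th percentile of droplet ratios in neutralized cells, with the ratio rising with acidity. The deciding quantity will be the proportion of fully LAMP1-enclosed droplets above that cutoff. Triglyceride will also be assayed in cells and serum-free medium, because images omit exported cargo.

If nearly all enclosed droplets pass at every dose and export is negligible, we will fit the thresholded fraction as delivery. Otherwise we will label it an acidified fraction and report export. If many fail, we will attempt the fit with enclosure counts at all doses.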